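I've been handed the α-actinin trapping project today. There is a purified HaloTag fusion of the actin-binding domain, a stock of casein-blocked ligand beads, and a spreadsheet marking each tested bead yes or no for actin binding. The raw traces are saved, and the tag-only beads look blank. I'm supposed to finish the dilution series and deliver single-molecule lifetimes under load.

What earned a yes? If one event sufficed, the active fraction could be too high. The Halo linkage is covalent, but some fusion may simply be lying on the casein, ready to grab actin once and get pulled away. That event would time the anchor as well as the bond. The blank tag-only beads don't reassure me, because the tag wouldn't bind actin however it was stuck on.

So I need beads with no ligand, blocked, exposed to the whole fusion, washed and trapped just like the rest. I know of only qualitative support for this artifact, from one protein, so I can't guess our rate.

Next I'll rescore the traces, with yes meaning at least two distinct loaded events. Singles get their own column and stay in the denominator, and their lifetimes come out. If ligand-free beads earn a yes, I'll wash better or ask for more events.

I should confirm that this domain rebinds after pulling, and that the recordings were long enough. At one event a minute, I'd want six minutes of contact. Then I can aim for 10% active and fit the repeaters that release in one step every time.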